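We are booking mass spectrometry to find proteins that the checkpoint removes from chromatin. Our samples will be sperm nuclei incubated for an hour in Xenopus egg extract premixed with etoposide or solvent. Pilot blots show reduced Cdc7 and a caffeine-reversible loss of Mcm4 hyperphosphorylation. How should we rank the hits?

Before ranking anything, prepare samples with etoposide added about 30 minutes after sperm, once nuclei form. Premixing traps topoisomerase II on decondensing chromatin, stunts nuclei and lowers bound Cdc7 without checkpoint involvement, so your hits could reflect poor assembly. Your Mcm4 result cannot exclude this: Cdc7 is normally in excess, so that loss probably needs both reduced kinase and checkpoint-driven dephosphorylation. Confirm checkpoint activation after late addition, then prioritize caffeine-reversible hits. Findings vary between labs, so first check nuclear size and Cdc7 at both timings, with and without caffeine.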